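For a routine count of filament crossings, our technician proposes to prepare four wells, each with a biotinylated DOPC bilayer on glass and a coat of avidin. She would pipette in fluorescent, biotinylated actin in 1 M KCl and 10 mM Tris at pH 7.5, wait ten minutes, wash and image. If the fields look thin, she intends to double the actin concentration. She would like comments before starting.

Extra actin would leave the real problem in place. Biotinylated filaments hardly attach to avidin bilayers in this buffer, although they crowd the membrane within minutes when the KCl is 50 mM. Her recipe suits native streptavidin, or neutravidin, which loads at either concentration.

A buffer outside those pairings needs a comparison well, blocked with free biotin, that stays empty while the test well fills. Changing salt after loading means recounting the filaments. I recommend that she keep the avidin and both load and wash all four wells at 50 mM.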